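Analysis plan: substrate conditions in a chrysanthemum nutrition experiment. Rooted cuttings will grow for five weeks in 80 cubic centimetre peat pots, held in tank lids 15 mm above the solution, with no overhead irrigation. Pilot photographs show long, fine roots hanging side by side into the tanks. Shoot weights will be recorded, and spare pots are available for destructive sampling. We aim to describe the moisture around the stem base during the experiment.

The long roots hanging side by side matter because they can cling together into a wick. Across 15 mm, a bundle of only three can hold peat above 70% water by volume. A pot that falls below 30% before roots cross may therefore become very wet, while its neighbour stays dry.

On days 3 and 28, we will record gap and pot height and inspect roots in place, as raising the lids could create bundles. Pots will be scored as having no roots in solution, separate roots, or a continuous wet bundle. Peat from each class will be oven-dried, with percent water calculated as 100 × grams lost / 80.

We will report frequency, moisture and capillary connection by class and date, because a pooled mean could conceal both extremes. Shoot weights will also be compared, since very wet peat holds little air, although compaction could contribute to any difference.

The expected values are only loosely established. To check the mechanism, we will part several bundles and see whether those pots dry relative to undisturbed ones.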